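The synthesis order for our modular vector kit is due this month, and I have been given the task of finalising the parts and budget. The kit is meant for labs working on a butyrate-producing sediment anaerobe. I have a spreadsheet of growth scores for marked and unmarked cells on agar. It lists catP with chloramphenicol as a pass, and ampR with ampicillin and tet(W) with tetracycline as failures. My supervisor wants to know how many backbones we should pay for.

Counting the passes would give one backbone, but I would be treating two failed plate conditions as two failed genes. Everyone using the kit would inherit that assumption. I know that ampR can be useless on ampicillin plates in *Eubacterium limosum* and yet select on carbenicillin, within a range less than twofold wide. Whether our organism does the same is something I have to measure.

The strains already exist, so I will start with ampR and its control on split carbenicillin plates at 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml. Both penicillins will get their own broth series. For tet(W), I will add broth and a separate doxycycline titration, going lower if the control requires it. Wherever the strains stop together, I will fill in the preceding interval. Should tet(W) still fail, tet(M) is worth trying against tetracycline.

A marker earns a backbone once it selects new transformants that carry the plasmid, with nothing growing from the no-DNA control. I will budget for one confirmed backbone and two provisional ones, and label each with its drug, dose and medium.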